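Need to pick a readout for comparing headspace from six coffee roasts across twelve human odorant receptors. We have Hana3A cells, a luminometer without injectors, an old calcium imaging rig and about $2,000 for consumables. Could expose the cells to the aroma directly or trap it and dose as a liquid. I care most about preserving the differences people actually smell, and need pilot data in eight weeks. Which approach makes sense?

I'd use direct vapor exposure with GloSensor. Trapping shifts the aroma's proportions, and cAMP responses are slow enough to read without injectors. Your budget should cover it if you have the receptor plasmids.

Cotransfect receptor, RTP1S and sensor in 96-well plates. Next day, load for two hours with 50 µL of substrate mix per well and leave it all on, since a thinner layer can weaken the response. Read baseline, expose uncovered for five minutes in a sealed container pre-equilibrated with coffee, then read for 15 minutes. Use one roast per plate, triplicate wells and three separate days, with empty vector, clean air and known agonist controls.

First try 0.1, 1 and 5 g of identically ground coffee, since saturation hides differences. Fall back on trapping if signals are too weak. Twelve receptors capture only part of perception, so compare against blind triangle sniff tests.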